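A hasty reader might decide that scrapie prions spare neurons in brain slices from normal mice. Those neurons do die, but months after the endpoint used for slices that overproduce prion protein. A timetable inherited from a fast preparation can close before a slower one has shown anything.

Consider a worked case.

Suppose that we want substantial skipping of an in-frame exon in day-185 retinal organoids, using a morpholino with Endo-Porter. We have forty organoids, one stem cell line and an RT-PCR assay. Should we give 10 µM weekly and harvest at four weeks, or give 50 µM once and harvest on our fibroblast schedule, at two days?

The second option carries a harvest date from one preparation to another. Wherever the new one responds more slowly, unfinished change passes for its full capacity. The fibroblasts stand in for the overproducing slices, and the organoids for the normal ones, so two days would understate what the oligo can do. Unlike the slice experiment, this one also tempts us to compensate with concentration.

Take the first option. Skipping in mature organoids can keep rising for a month, and limited evidence suggests that weekly low doses can convert over half the transcripts. Higher concentrations improve early skipping but become toxic from about 25 µM. Stay near 10 µM, monitor lactate dehydrogenase release, and add weeks or doses if skipping falls short.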